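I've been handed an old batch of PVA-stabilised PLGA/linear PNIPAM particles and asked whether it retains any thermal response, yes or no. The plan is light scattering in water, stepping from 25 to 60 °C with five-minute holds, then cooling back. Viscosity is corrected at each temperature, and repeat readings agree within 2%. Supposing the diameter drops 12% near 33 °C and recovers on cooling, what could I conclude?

I'd be taking loose chains slowly through a rearrangement, and structures formed that way can depend on the speed of the passage. With uncrosslinked PNIPAM, slow heating leaves larger hot particles, possibly through sparser nucleation, and can conceal most of the shrinkage. Measuring how much they can shrink would call for a direct jump at a stated rate.

For that to mislead me, though, I'd have to be quoting a magnitude or interpreting a flat trace. I've only been asked whether any response survives, and a staircase that understates a drop doesn't invent one. Twelve per cent is well outside the scatter, comes at the right temperature and reverses.

I'll run the steps as planned and, given that result, report that the batch still responds.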